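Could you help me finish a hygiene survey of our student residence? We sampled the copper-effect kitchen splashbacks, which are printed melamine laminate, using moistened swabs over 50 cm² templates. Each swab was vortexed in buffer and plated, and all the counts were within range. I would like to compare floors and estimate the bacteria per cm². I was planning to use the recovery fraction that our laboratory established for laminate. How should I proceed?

Go ahead with your laminate recovery fraction. Real copper would be a concern, since it appears to leave injured cells that grow on contact plates but perish during swabbing, often creating a hundredfold or greater discrepancy. Your splashbacks are printed melamine, so that injury does not arise.

Scale each colony count up to the full buffer volume, allowing for dilution, then divide by 50 cm² and by your recovery fraction. Compare the floors using mean log10 counts with confidence intervals, and label the results as swab estimates. No extra sampling is needed.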